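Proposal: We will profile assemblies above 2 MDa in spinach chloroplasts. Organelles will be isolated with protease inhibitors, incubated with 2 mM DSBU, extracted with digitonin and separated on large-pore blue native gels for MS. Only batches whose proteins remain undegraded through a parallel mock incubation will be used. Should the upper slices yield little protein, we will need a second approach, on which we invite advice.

Review: Proteolysis is the explanation most readers would offer, but your mock incubation already screens for it.

I would look instead at the decision to bond proteins together while they are still packed in a membrane. Wherever that precedes extraction, there is a risk that the target becomes anchored to everything around it. Only the portion that dissolves is measured, so well-preserved material can appear to be missing.

In Arabidopsis chloroplasts, DSBU sharply reduces extraction by digitonin, probably by locking the thylakoids together. Dodecyl maltoside, the natural next choice, retrieves little above 2 MDa there, and SDS does best. Spinach thylakoids are also rich in protein, so I suspect that you would spin out your large assemblies and report them as scarce. The evidence is limited, however, and its extension to spinach needs testing.

Please make the second approach about 1 mM DSBU followed by 1% SDS, with the covalent links responsible for holding the assemblies. Extract for 20 minutes at room temperature and clear for two minutes at 20,000 × g. Run these samples with no Coomassie and with 0.1% SDS in the cathode buffer, including one without cross-linker. Compare them with digitonin and 2% dodecyl maltoside extracts of the same cross-linked batch, run on a separate native gel. If spinach behaves similarly, SDS should give the highest summed iBAQ intensity and the most cross-links above 2 MDa, and that signal should depend on DSBU. In that event, adopt it as your primary method.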